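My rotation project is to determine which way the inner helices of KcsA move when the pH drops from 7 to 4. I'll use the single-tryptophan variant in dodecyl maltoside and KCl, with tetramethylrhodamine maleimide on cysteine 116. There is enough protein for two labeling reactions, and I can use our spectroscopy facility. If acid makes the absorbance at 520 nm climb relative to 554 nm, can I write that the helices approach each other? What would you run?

Rhodamines produce that 520 nm band only when they both touch and line up face to face, so its height is no simple measure of spacing. With heavy labeling of your variant in detergent, acid makes the band climb while the gate opens and the labeled residues move away from one another. The sentence you propose would state the opposite of the real motion.

Start by giving your two reactions different targets. Aim for 0.4–0.6 dyes per subunit in one and around 0.05 in the other, then clear away unreacted dye. The lightly labeled material shows how a dye behaves when it is usually alone on its channel.

Next, equilibrate portions of each at pH 7 and pH 4. Scan the densely labeled portions, subtract the buffer and detergent background, and work out A520/A554. Keep this as a convenient indicator of which state a sample occupies.

Then take all four portions to a fluorimeter with polarizers and measure anisotropy at the same temperature and settings. Identical dyes hand excitation energy to one another when close, a process called homo-FRET, and this scrambles the polarization of their emission. At each pH, find how far the densely labeled sample falls below the lightly labeled one. Expect a smaller gap in acid, reflecting weaker transfer as the sites separate.

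Finally, ask the facility for fluorescence lifetimes at both pH values. Shortening would push anisotropy upward and could imitate separation. The mean lifetime should stay essentially level in this variant, even as the nearly dark dimers accumulate.

Leave distances out of your report unless you model both the dimers and the varying number of dyes per channel. With a narrower gap and a level lifetime in hand, write that acid moves the labeled sites apart while increasing dye stacking.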